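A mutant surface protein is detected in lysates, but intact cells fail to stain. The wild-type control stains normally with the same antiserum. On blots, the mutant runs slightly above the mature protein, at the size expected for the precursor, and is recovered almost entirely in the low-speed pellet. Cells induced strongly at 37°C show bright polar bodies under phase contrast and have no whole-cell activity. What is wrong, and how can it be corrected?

The mutant is most likely aggregating in cytoplasmic inclusion bodies before it can be exported. Its size suggests an uncleaved signal peptide, and the pellet and polar bodies both indicate aggregation. Strong induction probably supplies precursor faster than the export machinery can handle it.

1. Slow production first. Induce at an OD600 near 0.5 and grow at 18 to 25°C for four hours to overnight. For an IPTG system, compare 10, 30 and 100 µM.
2. If aggregates persist, use a lower-copy vector or a tunable promoter such as the rhamnose promoter.
3. If precursor persists even at low expression, suspect a direct export defect. Sequence the construct, particularly the signal peptide and cleavage site, and repair unintended changes. A cotranslational signal such as DsbA's can help if the protein folds or aggregates prematurely.

Run wild type alongside, comparing band size, staining and whole-cell activity. Clear inclusion bodies at low speed before collecting membranes, since aggregates otherwise masquerade as membrane protein. Success means a mature-sized band that is accessible to protease on intact cells.

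If processing recovers but staining does not, check for periplasmic misfolding or a lost conformational epitope using an exposed tag. If staining returns without activity, the mutation probably also impairs function, and a more conservative substitution is the fallback.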